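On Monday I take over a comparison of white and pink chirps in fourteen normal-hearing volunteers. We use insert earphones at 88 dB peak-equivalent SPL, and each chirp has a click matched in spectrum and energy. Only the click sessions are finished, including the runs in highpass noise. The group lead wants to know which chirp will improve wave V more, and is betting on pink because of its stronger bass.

Normally I would shift and sum the click bands, but that assumes chirps leave their sizes intact. Loud chirps shrink basal responses, probably by staggering on-frequency and off-frequency drive at one place. Pink increases this loss, perhaps to a third at the extreme base, with no extra percentage gain apically. So I predict white will win. The evidence is slim, so I will record both chirps with the same maskers, subtract successive responses, align each band with its click counterpart, and calculate 100 × (chirp − click)/click. Negative basal values would reveal the loss.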